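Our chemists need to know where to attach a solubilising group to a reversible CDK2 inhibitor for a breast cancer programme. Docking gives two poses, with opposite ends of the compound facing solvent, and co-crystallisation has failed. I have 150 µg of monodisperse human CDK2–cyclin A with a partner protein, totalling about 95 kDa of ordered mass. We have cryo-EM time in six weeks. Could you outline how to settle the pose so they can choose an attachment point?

Your choice depends on ligand density that is sharp in all three directions. Complexes like yours can adopt one dominant orientation in plain buffer, stretching the density until either pose seems to fit. Tilting recovers only some of that information, and detergent could exhaust your stock. I would broaden the views before collecting.

1. Buy the lysine-rich cryo-EM additive peptide ahead of time. It resembles cyclin B1's amino terminus and has 21 residues, no aromatics and a net charge around +4. Do not assume that a similar composition will work.
2. Bring the complex to 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂.
3. Add saturating inhibitor and 200 µM peptide on ice, giving about 50 peptides per complex. Keep an inhibitor-only portion, because the additive has a short track record and you need to see whether it helps.
4. At 5 °C and 100% humidity, load 4 µL onto plasma-cleaned R1.2/1.3 holey gold grids, blot for 1–2 seconds and plunge.
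5. Take 500 or more movies from each sample, with live 2D classification and 3D refinement. Compare angular plots and directional resolution, and proceed only with broad coverage and no streaking. This is the decision that matters most. Use the inhibitor-only grids if they pass. If neither sample passes, consider removing flexible domains, followed by detergent or tilting.
6. Plan on tens of thousands of movies at 300 kV, with roughly 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus. Resolution near 2.3 Å is possible, though not assured.
7. Consider the peptide as a source of any unassigned density, particularly in substrate-binding grooves.
8. Fit both poses and check them against each half-map. If one clearly fits better, give the chemists its solvent-facing positions. Otherwise, report the pose as unresolved.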